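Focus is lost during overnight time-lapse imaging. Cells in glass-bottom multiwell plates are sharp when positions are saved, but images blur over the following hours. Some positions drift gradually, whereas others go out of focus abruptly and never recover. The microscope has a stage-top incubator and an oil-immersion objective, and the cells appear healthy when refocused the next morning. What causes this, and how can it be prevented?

The gradual blur is most likely thermal drift, while the abrupt losses suggest that the oil film is breaking as the objective travels between wells. If you use hardware autofocus, bubbles or lost oil can also break its lock for the rest of the run.

For the drift, warm the system for at least two hours, then let the plate settle on the oiled objective for 30 to 60 minutes before saving positions. Use an objective heater, since oil conducts heat out of the sample, and shield the microscope from air conditioning. Enable hardware autofocus if available, with an offset for each position.

For the sudden losses, spread a thin, bubble-free layer of oil rated for 37 °C under all the wells you'll visit. Use neighbouring wells, slow the stage, and clamp the plate level, with slack in any tubing so nothing can shift it.

To tell the causes apart, refocus the failed positions before touching the plate. Crisp images at similar Z offsets indicate drift, while dim, hazy images that recover with fresh oil indicate lost immersion. A sideways jump suggests plate movement. Before the next overnight run, cycle rapidly through all positions 30 times to expose oil problems.

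If it persists, add image-based autofocus in transmitted light, or switch to a 20x or 40x dry objective if you can spare the resolution.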